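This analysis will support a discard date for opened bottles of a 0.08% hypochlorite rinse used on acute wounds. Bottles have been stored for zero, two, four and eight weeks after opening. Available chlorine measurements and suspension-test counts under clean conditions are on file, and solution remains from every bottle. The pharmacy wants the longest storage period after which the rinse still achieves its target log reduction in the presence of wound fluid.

First, retest each bottle with bacteria suspended in peptone broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). Hold one volume with one volume of 3 g/L albumin for two minutes, then add eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin.

Derive the date from these reductions. Low albumin alone lacks exudate's chlorine-consuming peptides and could make the date too late, while albumin with erythrocytes could make it too early. This approximation to diluted acute exudate has limited support, so confirm the date using real exudate.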